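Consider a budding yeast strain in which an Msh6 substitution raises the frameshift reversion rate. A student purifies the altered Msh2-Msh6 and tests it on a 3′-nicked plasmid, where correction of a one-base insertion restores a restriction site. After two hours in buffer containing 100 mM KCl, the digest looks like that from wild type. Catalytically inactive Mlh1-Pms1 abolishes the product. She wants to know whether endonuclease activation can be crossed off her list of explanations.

It cannot be crossed off yet. Her control shows that repair needs the endonuclease, but a poor activator can look normal at 100 mM KCl and fail at 140 mM. She should measure repair and direct nicking at both concentrations, always beside wild type, with salt from the protein stocks included in each total. If only the mutant declines at 140 mM, her original buffer concealed a defect. This behavior is documented too narrowly to make 140 mM a universal cutoff, so she must check that her wild type stays fully active.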